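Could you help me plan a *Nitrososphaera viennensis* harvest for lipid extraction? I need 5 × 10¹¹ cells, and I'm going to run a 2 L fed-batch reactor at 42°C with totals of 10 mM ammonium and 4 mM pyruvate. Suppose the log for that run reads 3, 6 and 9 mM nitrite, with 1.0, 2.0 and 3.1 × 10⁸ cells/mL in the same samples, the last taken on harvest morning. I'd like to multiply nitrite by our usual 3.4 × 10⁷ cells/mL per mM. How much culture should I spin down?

Your usual conversion is right for this run, and you should spin down about 1.8 L.

Nitrite misleads when cells stop multiplying but keep oxidizing ammonia. That happens in fed-batch *N. viennensis* given 10 mM ammonium and only 2 mM pyruvate, where density levels off near 2 × 10⁸ cells/mL from about 6 mM nitrite. In the log you describe, however, cells keep pace with nitrite right up to harvest morning. Each sample gives close to 3.4 × 10⁷ cells/mL per mM, including the one that represents what will go into the centrifuge.

The plan is therefore straightforward.

1. Convert the final reading. At 9 mM nitrite, you have 9 × 3.4 × 10⁷, or about 3.1 × 10⁸ cells/mL.
2. Divide your target by that density. For 5 × 10¹¹ cells, you need a little over 1.6 L.
3. Round up to 1.8 L, which holds about 5.5 × 10¹¹ cells and leaves some room for handling losses.

Harvest that morning as planned, and take the pellet on to lipid extraction.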